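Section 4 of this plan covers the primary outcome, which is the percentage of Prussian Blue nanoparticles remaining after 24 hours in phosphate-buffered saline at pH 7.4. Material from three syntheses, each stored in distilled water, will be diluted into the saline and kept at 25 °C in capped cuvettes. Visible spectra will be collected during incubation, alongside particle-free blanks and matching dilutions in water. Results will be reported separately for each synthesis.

These readings arise from two processes. Within seconds of transfer, the higher pH reversibly moves the band to shorter wavelengths and lowers it by roughly one fifth, depending on formulation. Decomposition then reduces absorbance over hours. Comparison with water would merge the two and exaggerate degradation.

Baseline is therefore defined as each cuvette's absorbance in saline, recorded no more than 60 seconds after mixing. The outcome will be 100 × A(24 hours) / A(baseline), both blank-corrected at 688 nm, with pH confirmed unchanged. Water dilutions will serve solely as stability controls.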